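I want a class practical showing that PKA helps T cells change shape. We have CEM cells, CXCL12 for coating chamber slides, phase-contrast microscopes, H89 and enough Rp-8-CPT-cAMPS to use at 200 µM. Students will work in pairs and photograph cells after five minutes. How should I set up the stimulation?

Choose it knowing that one of your inhibitors competes with a messenger that the stimulus generates. The harder you drive such a pathway, the less a fixed amount of blocker may achieve.

Rp-8-CPT-cAMPS opposes cAMP, which CXCL12 quickly raises in CEM cells, partly through calcium and despite Gi coupling. On a generous coat the drug is probably outcompeted. Students would see it round only resting cells, and would decide that H89 blocks deformation through some other kinase.

The antagonist can work once the stimulus is three- to fourfold weaker, so coat at 0.3 µg/ml as well as 1 µg/ml. Pretreat for 30 minutes, and rehearse to confirm that vehicle cells visibly deform on the lighter coat. Give every treatment its own unstimulated well, and have students compare the change in roundness at both doses before they say anything about off-target effects.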